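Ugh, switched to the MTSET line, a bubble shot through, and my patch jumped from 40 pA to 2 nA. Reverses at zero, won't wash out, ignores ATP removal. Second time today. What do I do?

The bubble almost certainly broke your seal, and that 2 nA is leak, since it appeared abruptly and ignores ATP removal. Start a new patch, keeping only the data from before the bubble.

Twice in one day means the line needs fixing first. Pull the pipette out, run the line, and watch where air appears:

1. If it comes once, just after switching, air was trapped in the idle line or manifold, which is likeliest. Flush several line volumes while tapping the valve and junctions, and prime unused ports too.
2. If small bubbles grow along the tubing walls, cold solution is outgassing. Bring the buffer to room temperature and degas it under vacuum for 10 to 15 minutes before adding MTSET.
3. If bubbles keep starting at one fitting or the reservoir outlet, air is getting in. Reseat or replace the connector and keep the reservoir from running low.

Before patching again, switch back and forth ten times with plain buffer. If you still see air, move to a spare valve with new tubing or add a small inline bubble trap.

MTSET hydrolyzes with a half-life of roughly ten minutes near neutral pH, so dilute it from an ice-cold water stock just before use and load it without letting the line empty. Prime to waste, and replace the coverslip, since those cells may already have been exposed.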